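A thermostable enzyme heat-enriched from E. coli lysate at neutral pH can give a preparation that largely precipitates at acidic assay pH. A batch that looks good on a gel before acidification can therefore spoil a whole screen. Solubility depends on pH, salt and everything else in the mixture, so surviving heat does not guarantee solubility in assay buffer.

The known case, which rests on a passing observation, is Sulfolobus acidocaldarius geranylgeranyl reductase, heated at 60 °C for 30 minutes at pH 7.4 and then brought to pH 5.5. The cause is unknown. Heat may subtly damage the enzyme. Alternatively, leftover host proteins and nucleic acids may precipitate in acid, dragging the enzyme down or forming much of the precipitate themselves.

For this reductase, use unheated metal-affinity purification. It requires a His tag and resin, and gives active enzyme with no detectable precipitation at pH 5.5.

1. Bind filtered lysate from a 1 mL culture to a 20 µL cobalt resin tip over five pipetting rounds, then wash.
2. Elute with 80 µL of 10 mM PBS, pH 7.4, containing 25 mM EDTA and 50 mM NaCl. This strips the resin, but yields about as much as imidazole and more than EDTA at pH 5.5.
3. Acidify for the assay. One workable recipe adds 75 µL of eluate to 18.5 µL of 1.08 mM FAD, 13.52 mM farnesol and 135 mM succinic acid, pH 4.0. Start with 6.5 µL of 1 M dithionite, giving pH 5.5, and incubate for 1 hour at 37 °C.

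If you elute with imidazole, desalt before the assay, since imidazole resists acidification and can interfere with product derivatization and recovery.

Neither the failure nor the remedy should be assumed for a different enzyme or assay pH, and affinity purification will not rescue an enzyme that is itself insoluble at that pH. With a similar enzyme, keep your convenient purification, but spend a few hours on a check before committing a batch.

Split a clarified aliquot. Bring half to the assay buffer and pH, and dilute the other half equally at the preparation pH. Hold both for the assay time and temperature, centrifuge, and compare supernatants and pellets by SDS-PAGE. Test the acidified supernatant on a known substrate.

Heat enrichment remains sound for expression gels, or for assays in the buffer and pH where the enzyme was recovered soluble and active. For acidic assays, keep it if the enzyme stays soluble and active, spinning out any host precipitate. If the enzyme pellets only in acid, try unheated affinity purification and switch if that preparation stays soluble. If it also pellets, or the neutral control does, change the pH, salt or enzyme concentration.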